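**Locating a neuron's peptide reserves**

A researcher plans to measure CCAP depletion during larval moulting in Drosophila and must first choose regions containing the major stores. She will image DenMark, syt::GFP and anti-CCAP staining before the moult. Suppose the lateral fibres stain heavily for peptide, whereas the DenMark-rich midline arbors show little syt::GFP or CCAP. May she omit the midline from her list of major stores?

She may. Faint syt::GFP misleads when it is used to declare an arbor input-only, since these midline arbors make output synapses with small clear vesicles. A claim about output would call for nsyb::GFP alongside peptide staining, followed by electron microscopy. Her question, however, concerns stored peptide, which the antibody shows directly. Clear-vesicle synapses do not turn a peptide-poor branch into a substantial reserve. She should exclude the midline arbors from the major storage sites and measure depletion in the lateral fibres.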